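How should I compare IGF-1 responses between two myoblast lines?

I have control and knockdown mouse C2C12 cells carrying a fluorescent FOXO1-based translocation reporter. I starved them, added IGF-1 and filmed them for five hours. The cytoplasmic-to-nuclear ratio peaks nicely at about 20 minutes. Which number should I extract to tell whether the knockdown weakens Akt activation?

Best answer: Just after stimulation, this kind of reporter can leave the nucleus without Akt. In starved MCF10A cells given EGF plus insulin, it becomes Akt-specific only after about an hour, so your peak may overstate Akt activity.

Your timing could differ. Repeat the stimulation in both lines after pretreatment with vehicle or, separately, MK2206 and ipatasertib. A brief rise under inhibition need not mean drug failure. Find when both inhibited traces settle near baseline while vehicle stays high. Score each cell's median ratio over that common later window, minus its prestimulation median.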